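A quick look at bacteria that stay suspended would persuade me that their surface protein isn't sticky. I could be wrong. To settle, cells must also meet and build clumps big enough to sink. A protein can leave settling unchanged and still make a centrifuged pellet slower to disperse.

Today's other reading concerned an actin relative from a microbe that lives in brine. Centrifugation shows that it polymerises, while light scattering suggests that it doesn't. The likely explanation is that short or unstable filaments scatter too little until they bundle together.

In both, the instrument seems to wait for a sequel to the thing being tested. That bears on my own job.

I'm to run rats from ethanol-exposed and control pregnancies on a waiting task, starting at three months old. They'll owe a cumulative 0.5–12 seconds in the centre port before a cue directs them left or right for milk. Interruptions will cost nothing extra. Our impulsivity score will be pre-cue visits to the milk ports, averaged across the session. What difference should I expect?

This score needs a sequel too, and will omit every failure that lacks one. Breaking the hold is my stickiness or polymerisation, while crossing to the milk is my sinking clump or bundle. A rat that backs out and thinks better of it scores as perfectly restrained. I should therefore expect a small, possibly undetectable difference even if exposure does impair waiting.

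Those assays are rescued by pushing cells or filaments together, but I needn't push the rats to finish. The centre sensor already sees the first step. What analogy can't supply is known from the task itself: cancelled responses outnumber completed ones roughly two- to sevenfold, and long holds are where to look.

I'll make withdrawal-and-return a primary measure alongside early milk-port visits. I'll choose duration cutoffs blind to group, check them on video, and allow several events per trial. Then I'll compare both rates above and below four seconds, accounting for sex, litter and repeated testing.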